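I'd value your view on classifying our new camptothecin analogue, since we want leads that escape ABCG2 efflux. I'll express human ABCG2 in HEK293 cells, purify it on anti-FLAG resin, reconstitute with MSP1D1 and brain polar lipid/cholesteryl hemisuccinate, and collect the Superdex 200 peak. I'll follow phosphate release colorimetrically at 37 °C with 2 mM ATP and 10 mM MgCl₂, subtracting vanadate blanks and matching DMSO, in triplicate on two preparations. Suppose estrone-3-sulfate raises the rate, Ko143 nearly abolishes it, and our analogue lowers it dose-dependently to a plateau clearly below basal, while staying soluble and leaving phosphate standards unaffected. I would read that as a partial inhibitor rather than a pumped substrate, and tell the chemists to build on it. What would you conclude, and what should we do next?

A fall in phosphate release could be an artefact, but the obvious candidates fit poorly. The analogue stays soluble, so precipitation is unlikely to explain the plateau. Unchanged standards argue against colour interference, and DMSO is matched. Vanadate subtraction and near-complete inhibition by Ko143 tie the activity to ABCG2, while stimulation by estrone-3-sulfate shows that the protein responds to ligands. The analogue very probably does slow its ATP turnover.

What that says about transport is less clear. Classifying stimulators as substrates and suppressors as inhibitors works best for a pump that idles slowly until cargo arrives. Purified ABCG2 in nanodiscs commonly hydrolyses ATP briskly without added drug, with its lipid and sterol surroundings influencing that rate. At saturation, the assay simply reports how fast the drug-bound protein cycles. If a transported compound makes closure or release slower than in the basal cycle, hydrolysis falls to a lower plateau even though pumping continues. A true partial inhibitor would give the same curve.

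The reference compounds cannot separate these possibilities, because estrone-3-sulfate shows only that one substrate cycles faster than basal. Nanodiscs also have no enclosed compartment in which transported drug could accumulate. Since the related compounds topotecan and SN-38 are ABCG2 substrates, efflux remains quite plausible, and even slow pumping could protect a cell.

The defensible reading is that the analogue interacts with ABCG2 and its transport status is unknown. It is highly likely that these data cannot settle the matter, so building on them risks optimizing a pumped scaffold. Before advising the chemists, add one direct test by measuring accumulation of the analogue in ABCG2-expressing and parental HEK293 cells, with and without Ko143, using LC-MS at low, nonsaturating concentrations and topotecan as a positive control. A deficit reversed by Ko143 would indicate efflux, whereas equal accumulation would support advancing the analogue.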